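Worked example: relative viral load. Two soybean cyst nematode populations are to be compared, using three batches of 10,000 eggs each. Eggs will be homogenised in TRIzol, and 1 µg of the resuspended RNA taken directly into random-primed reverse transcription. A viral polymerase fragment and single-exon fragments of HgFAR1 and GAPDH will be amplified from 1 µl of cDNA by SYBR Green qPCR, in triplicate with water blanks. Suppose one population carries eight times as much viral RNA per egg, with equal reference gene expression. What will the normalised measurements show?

The step worth examining is taking RNA into reverse transcription without DNase. TRIzol can carry over genomic DNA, which your single-exon reference assays would amplify and water blanks would not reveal. This could inflate the references without adding to the signal from an RNA virus.

However, the amount matters. As a rough estimate, 1% DNA in your microgram represents tens of thousands of nematode genomes, whereas abundant messages such as GAPDH and HgFAR1 should contribute millions of copies. Even allowing for incomplete reverse transcription, DNA should supply a few percent of the signal at most. Similar carryover in both populations would also cancel. To distort the comparison twofold, DNA would have to rival the reference cDNA in just one population, which is unlikely with clean phase separation. A no-RT well would confirm this cheaply.

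Your normalised measurements should therefore show about eight times as much viral RNA in the more heavily infected population. With near-perfect amplification efficiency, its viral Ct will be about three cycles earlier and its reference Cts about the same, giving a ΔΔCt near −3 with either reference gene.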